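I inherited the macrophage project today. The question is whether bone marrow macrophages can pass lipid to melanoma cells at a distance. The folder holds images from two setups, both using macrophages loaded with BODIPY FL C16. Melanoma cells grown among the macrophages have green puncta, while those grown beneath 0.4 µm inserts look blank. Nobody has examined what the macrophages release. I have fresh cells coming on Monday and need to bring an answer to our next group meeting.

What does a blank lower well actually tell me? It says that little label arrived through those pores. Fatty acids on albumin would fit, as would exosomes, but a microvesicle approaching 1 µm or a budded droplet might not. I could mistake a trapped carrier for a need to touch. Above all, I need a route with no membrane in it, which means unfiltered conditioned medium.

I will label and wash the macrophages, save the last wash, and leave them in dye-free medium for about 24 hours. Then I will clear the medium at 300 × g for five minutes, keep any floating fat, and inspect it for stray cells. I must resist sterile filtering, spinning harder, or freezing, since each could cost me the particles I am looking for.

Melanoma cells in a 24-well plate will get 500 µL per well. Neighboring wells will get the same batch after 0.4 µm filtration, the saved wash to reveal carryover, or plain medium for background. I will repeat the inserts with a matched donor-to-recipient ratio. I will image at 6 and 24 hours, later if signal is still rising, and use confocal stacks to verify that the label is inside.

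With background subtracted, 1 − (filtered / unfiltered) gives me the share of transfer lost at the filter. Splitting one batch keeps starting dose and timing equal. I will also filter albumin-bound probe by itself, in case the dye simply sticks.

If medium and inserts both work, contact is unnecessary and some carriers are small. If only unfiltered medium works, contact is still unnecessary and large carriers become plausible. If neither works, I will compare fresh mixed cultures before proposing contact dependence.

The case for size exclusion is thin and indirect, so I will name no carrier until I have isolated and imaged it.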